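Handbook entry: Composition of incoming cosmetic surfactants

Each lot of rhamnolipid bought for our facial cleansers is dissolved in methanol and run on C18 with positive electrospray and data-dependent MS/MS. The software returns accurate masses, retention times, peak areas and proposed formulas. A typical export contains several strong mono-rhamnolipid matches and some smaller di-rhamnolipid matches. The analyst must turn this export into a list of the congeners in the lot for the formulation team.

1. Pair ions with identical lipid chains that differ by one rhamnosyl residue, 146.0579 Da, and overlay their extracted ion chromatograms. For sodiated C10-C10 congeners, use m/z 527.3191 and 673.3770. This is necessary because electrospray can apparently add rhamnose to a mono-rhamnolipid. The product has the correct di-rhamnolipid formula, so accurate mass, sugar losses and molecular networking cannot show that it was in the bottle.

2. Count both members only if each has its own peak. A real di-rhamnolipid normally leaves C18 before its mono-rhamnolipid partner.

3. Merge ions that share an apex and shape. When the lighter ion dominates and the heavier has no separate peak, provisionally assign the mono-rhamnolipid. Keeping both could double the list, while calling the heavier ion the parent would delete the real ingredient. Recurrence across congeners and in a second separation strengthens the assignment.

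4. Confirm the direction, since real di-rhamnolipids also shed sugar. Compare retention with standards of both classes, and inject pure mono-rhamnolipid at a matching concentration to see whether the heavier ion appears. Alternatively, purify the peak for HSQC NMR, where one rhamnose gives one anomeric correlation near 4.6–4.8 ppm and 99–100 ppm. NMR can miss traces.

5. Use source tests only as support. Dilution should preferentially weaken an ion made from two molecules. Lower cone voltage settles nothing, because it may preserve real parents and source products alike.

6. Read the chains from the accepted compound's MS/MS. Loss of 170.131 Da marks a terminal saturated C10 unit, and subtraction gives the other chain.

7. Report that congener, as putative unless a standard or NMR supports it, and record its coeluting partner as a probable source artifact.

Evidence for sugar addition is narrow and its mechanism is inferred, so rely on step 4 rather than an intensity cutoff. The retention test cannot be used with infusion or a gradient that leaves genuine pairs unresolved.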